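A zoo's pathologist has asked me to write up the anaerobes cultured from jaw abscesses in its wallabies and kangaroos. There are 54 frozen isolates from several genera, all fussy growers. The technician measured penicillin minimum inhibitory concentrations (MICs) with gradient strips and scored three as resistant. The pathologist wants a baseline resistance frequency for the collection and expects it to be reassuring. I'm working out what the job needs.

The baseline depends mostly on whether the 51 susceptible calls are right. Strips tend to underread penicillin MICs in fastidious anaerobes, enough that half the resistance might go unseen. I can't just double the count, because there is little evidence on the size of the effect and some genera may be barely affected. Nor would confirming the three reveal anything that was missed.

I'll therefore retest all 54 by agar dilution. I need Brucella agar with 5% sheep blood, hemin and vitamin K, containing twofold penicillin dilutions that bracket the breakpoint. Each spot gets about 100,000 colony-forming units, and reference strains go in every run. I'll read at 48 hours of anaerobic incubation and allow extra time only if growth on the drug-free plates is poor. Both sets of MICs get the same breakpoint.

Next I'll see how the strips did. My targets are at least 90% agreement within one twofold dilution and at least 90% agreement on category, and I'll mark pairs that simply fall on either side of the breakpoint. For very major errors, I'll divide the false-susceptible calls by the number resistant on agar dilution, looking for no more than 3%. Using 54 as the denominator would disguise the misses.

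The agar dilution frequency becomes the baseline. Should supplies limit me to some of the 51, I'll draw them at random and calculate p + (1 − p)q, where p is the confirmed strip-resistant count over 54 and q is the share of my sample that turns out resistant.

If I can't arrange the plates at all, I'll try nitrocefin for beta-lactamase, remembering that a negative isolate may still be resistant. I would then write: "Three of 54 isolates were resistant by gradient strip (6%, 95% confidence interval about 2% to 15%). Strips can miss penicillin resistance in these organisms, and susceptible results were not confirmed, so the actual frequency could be much higher."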